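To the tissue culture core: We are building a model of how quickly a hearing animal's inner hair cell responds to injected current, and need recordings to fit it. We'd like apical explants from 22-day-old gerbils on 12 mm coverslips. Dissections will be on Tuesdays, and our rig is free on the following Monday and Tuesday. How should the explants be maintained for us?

Your schedule makes a cell kept for six or seven days stand in for one in the animal. That is risky whenever a cell's specialisation is kept up by everyday activity, since a dish can support life without supporting the activity.

These cells stay mature with the help of a small, constant inflow through their transducer channels. The millimolar calcium in routine medium cuts off most of it. Their quick voltage responses depend heavily on BK channels, so you could end up fitting your model to a misleadingly slow cell.

We expect the cells to be recordable for at least eight days. In routine medium, though, fast BK is gone by about day 5, leaving a slow delayed rectifier, and an immature inward rectifier comes back. We suggest 37 °C, collagen coating, and 100–150 µl of DMEM/F12 with 10 mM HEPES, 2% serum and ampicillin. We'll add roughly 2.2 mM HEDTA and confirm about 40 µM free calcium, which increases the resting inflow and helps preserve BK. Protection may be incomplete, so please check the fast current against freshly dissected cells before fitting.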